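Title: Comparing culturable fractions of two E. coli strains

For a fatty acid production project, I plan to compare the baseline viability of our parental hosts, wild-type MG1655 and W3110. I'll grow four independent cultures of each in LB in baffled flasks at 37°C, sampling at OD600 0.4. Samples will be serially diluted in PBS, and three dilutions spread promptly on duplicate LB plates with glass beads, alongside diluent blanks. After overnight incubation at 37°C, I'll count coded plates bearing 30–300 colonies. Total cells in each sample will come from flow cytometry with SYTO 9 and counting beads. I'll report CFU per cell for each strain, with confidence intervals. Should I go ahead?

Since the result is colonies divided by cells, we should look for anything that distorts either count differently between the strains.

On the colony side, the concern is losing culturability during handling. At OD600 0.4 in well-aerated LB, both strains should be actively growing and largely unstressed. Dilution in PBS followed by prompt spreading is mild, and three dilutions should give us countable plates. W3110 stocks can differ in RpoS function, which could matter after starvation or in stationary phase, but should have little effect on plating here.

On the cell side, SYTO 9 stains both intact and damaged cells, which is what we want for a total. Intact E. coli can stain less brightly, but we are counting events, so they only need to stand clear of background, and growing cells rich in nucleic acid normally do. Counting beads give us the volume analyzed. Differences in cell size could distort a count inferred from optical density, but we use that only to choose when to sample.

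What about dividing cells that remain attached? A pair generally gives one colony and one cytometer event, so the effect largely cancels. Heavy clumping would be more troublesome, but we have little reason to expect it from these strains in shaken exponential cultures.

Finally, both fractions will probably be near one, and counting error may put an estimate slightly above it. Similar values would still answer the question, with the confidence intervals showing how large a difference remains plausible. Fatty acid toxicity does not enter into a baseline measurement of the parental hosts.

We can go ahead as planned. The risk of a misleading strain difference looks low, and we can be fairly confident that the ratio will reflect each host's culturable fraction under these conditions.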